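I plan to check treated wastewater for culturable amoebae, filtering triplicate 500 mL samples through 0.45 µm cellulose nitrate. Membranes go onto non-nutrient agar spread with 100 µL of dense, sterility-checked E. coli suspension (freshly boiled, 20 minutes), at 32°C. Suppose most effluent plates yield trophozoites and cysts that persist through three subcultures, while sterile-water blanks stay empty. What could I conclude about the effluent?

A 0.45 µm membrane retains both trophozoites and cysts, which are many times larger than its pores. On non-nutrient agar, viable amoebae move out from the membrane, feed on the bacteria and multiply, often forming cysts as food runs out.

The boiled food source is worth a moment's thought, since some amoebae grow better on live bacteria. However, heat-killed E. coli supports many common free-living amoebae, and any shortcoming would reduce recovery. It could explain an empty plate, but it cannot create a positive one. Boiling for 20 minutes also makes the suspension an implausible source of live amoebae, and the empty blanks, taken through the same filtration and plating, argue against contamination from the water, membranes, apparatus or food.

Persistence through three subcultures is strong evidence of viability. Dead cells and debris caught on the original filter would be diluted away at each transfer, whereas repeated outgrowth of trophozoites followed by cyst formation requires living, reproducing organisms. Finding this on most plates also shows that recovery was not a single chance event.

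You could therefore conclude that the treated effluent contained viable, culturable, cyst-forming free-living amoebae at the time of sampling. Each positive membrane represents at least one culturable organism in the 500 mL filtered, and an occasional negative is compatible with low numbers or incomplete recovery. The result is a presence finding for amoebae able to grow under these conditions at 32°C. Naming the species or assessing pathogenicity would take further identification, and calculating removal would take quantitative influent and effluent data.

Report the number of positive samples out of those tested, along with the volume and culture conditions, and state that live amoebae were present in the effluent after treatment.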